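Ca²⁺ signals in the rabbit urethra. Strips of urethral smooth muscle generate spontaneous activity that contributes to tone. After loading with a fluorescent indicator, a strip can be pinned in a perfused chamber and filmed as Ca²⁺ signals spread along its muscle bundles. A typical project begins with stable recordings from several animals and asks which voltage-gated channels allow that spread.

Build the experiment around a comparison of blockers. The familiar shortcut of adding one dihydropyridine can give a verdict that depends on the compound chosen. In mouse renal pelvis, for example, 1 µM isradipine can extinguish visible waves that tolerate 1 µM nicardipine. Resistance may reflect Cav1.3, which is less sensitive than Cav1.2, while abolition may involve isradipine's action on T-type channels. These explanations have not been tested directly, and the urethra may differ, so check it as follows.

1. **Allocate the tissue.** Use separate strips for nicardipine, isradipine, the selective T-type blocker TTA-A2 and time-matched vehicle. Start with three animals per treatment, then use their variability to plan the full experiment.
2. **Cover the concentration range.** After a baseline, raise each drug tenfold at a time from 1 nM to 10 µM. Allow ten minutes at each level before recording for five.
3. **Sample two regions.** Measure frequency and amplitude near the origin of the waves and farther along, since some may fade without treatment.
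4. **Quantify spread.** Make a space-time map from a line along the bundle. Express every wave's distance, however short, as a percentage of the longest in that recording, and average within animals.
5. **Measure movement.** A strip without detectable flashes may still contract.

Read the concentration curves together. L-type dependence is supported when both dihydropyridines suppress activity at submicromolar levels. When only isradipine does so, describe the waves as isradipine-sensitive and list Cav1.3 block, T-type block or both as possibilities. Inhibition by TTA-A2 favours a T-type contribution, although isradipine's target remains unknown.

Persistent waves do not demonstrate independence from L-type channels, even if the drug eliminates the response to 60 mM KCl. Depolarisation enhances dihydropyridine block, so that control shows only that the compound is active. Identifying the subtype, or the cell in which it acts, requires genetic methods.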